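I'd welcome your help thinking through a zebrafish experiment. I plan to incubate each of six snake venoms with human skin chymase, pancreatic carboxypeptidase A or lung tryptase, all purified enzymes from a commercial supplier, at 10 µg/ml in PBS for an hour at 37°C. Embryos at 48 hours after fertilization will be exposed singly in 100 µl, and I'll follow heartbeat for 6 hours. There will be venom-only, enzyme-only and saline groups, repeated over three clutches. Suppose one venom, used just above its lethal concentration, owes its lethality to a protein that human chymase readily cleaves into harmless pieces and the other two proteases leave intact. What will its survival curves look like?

The main question is whether digestion finishes in time. Chymase at 10 µg/ml is roughly 0.3 µM. If the venom is around 10–100 µg/ml and a tenth is a 25 kDa toxin, the target is roughly 0.04–0.4 µM, requiring only about one turnover per enzyme. Assuming a catalytic efficiency of 10⁴–10⁵ per molar per second for ready cleavage, its half-life is roughly 20 seconds to four minutes, against your 60-minute incubation. Even tenfold slowing by competing venom proteins would remove most of it, and just above the lethal concentration, partial removal should suffice.

Heparin, if supplied with the tryptase, could bind a basic toxin and give some protection without cleavage. That depends on both the formulation and the toxin, so I wouldn't predict it, but test matched supplier buffer if tryptase unexpectedly protects.

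I expect the chymase-treated curve to stay near 100% through six hours, alongside saline and enzyme-only controls. Venom-only survival should fall towards zero, with the carboxypeptidase A and tryptase curves approximately overlapping it. Because the dose is only just lethal, deaths may be spread over hours and a few embryos may survive.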